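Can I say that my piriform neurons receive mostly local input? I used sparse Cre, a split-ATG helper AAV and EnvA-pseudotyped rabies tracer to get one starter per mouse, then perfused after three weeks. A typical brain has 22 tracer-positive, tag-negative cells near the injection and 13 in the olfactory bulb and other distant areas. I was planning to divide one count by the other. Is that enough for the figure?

Not yet. Even split-ATG helpers can leak enough TVA without Cre to admit properly pseudotyped tracer. This creates tag-negative local cells that mimic inputs, potentially as many as your 22, while distant regions stay clean.

Run several no-Cre mice with identical injections, sampling and three-week survival, since labelling accumulates. Confirm that they lack distant labelling, and count their local cells, B. Subtract from local counts only: (mean local − mean B)/mean distant. Then retest each brain using the highest B. In your typical brain, a control count of nine would erase the local majority.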